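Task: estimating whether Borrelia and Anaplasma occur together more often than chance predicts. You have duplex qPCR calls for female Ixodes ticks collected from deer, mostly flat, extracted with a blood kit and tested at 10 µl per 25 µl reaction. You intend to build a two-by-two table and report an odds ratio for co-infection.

Verify the negatives first. Even flat ticks from hosts can yield extracts that silence one or both targets without delaying Cq in other samples. Shared failures can create an apparent association, and single failures hide co-infections. Labs' experiences differ, so check yours. Spike both targets into reactions containing 2, 5 and 10 µl of 40–50 negative extracts covering all feeding stages, alongside a spike-only control. Count complete failures per target, and choose a volume with none, usually about 2 µl. Retest every negative call in duplicate at that volume before building the table.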